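Seeing blank nuclei, a hurried microscopist might decide that a liverwort mutant had lost the DNA repeat being probed. But in plants with a faulty nuclear lamina, ordinary fixation can suppress that signal, possibly by crosslinking the DNA out of reach. Lighter fixation allows detection. Any probe can give a false absence when something stands between it and its target.

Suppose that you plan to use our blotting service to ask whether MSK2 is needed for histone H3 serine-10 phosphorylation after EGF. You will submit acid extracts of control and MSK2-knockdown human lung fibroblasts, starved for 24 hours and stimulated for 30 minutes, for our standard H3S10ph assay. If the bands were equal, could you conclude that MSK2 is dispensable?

Like the blank nuclei, this would be a negative result from a single probe, which is silent about whatever it cannot bind. Your phosphate stands in for the DNA repeat, and dimethylation of the next residue, lysine 9, for the crosslinks. Many H3S10ph antibodies miss that combination, yet it can account for the whole detectable EGF rise in these cells. Your knockdown might abolish the response without altering the band, leading you to dismiss the responsible kinase. Other laboratories' findings are mixed, so please check in your own line.

Since the cell supplies this mask, milder sample handling won't help. Request an H3K9me2S10ph blot alongside conventional H3S10ph and total H3. Have the antibody validated on unmodified, singly modified and dual-mark peptides, of which only the last should react. Include vehicle samples for both groups, and confirm matching cell cycle profiles. If MSK2 drives this response, EGF should raise the dual mark in controls and fail to raise it after knockdown.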